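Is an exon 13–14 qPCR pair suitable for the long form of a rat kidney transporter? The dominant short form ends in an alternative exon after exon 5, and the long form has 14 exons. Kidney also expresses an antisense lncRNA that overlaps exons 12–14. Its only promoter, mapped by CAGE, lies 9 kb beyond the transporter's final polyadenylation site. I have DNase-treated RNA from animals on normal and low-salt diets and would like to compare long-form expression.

Yes, that pair is suitable. An antisense lncRNA undermines distal junction primers when its promoter sits inside the host gene, ahead of the assayed exons, and also fires in the sense direction. The resulting RNA can splice a new first exon onto those exons and pass for the long isoform, as happens with Trdn in mouse heart.

Your lncRNA's promoter is 9 kb past the end of the gene. Any sense transcript starting there would head away from the transporter and could not contain exons 13 and 14, so there is no reason to move your primers.

Place one primer across the splice junction so that the overlapping antisense RNA cannot serve as a template. Check for a single product, include no-RT controls, and obtain the amplification factor per cycle, E, from a dilution series. Then calculate Q = E^(calibrator Cq − sample Cq), using pooled normal-diet cDNA as the calibrator. Divide by the geometric mean of the Q values for stable reference genes and compare the diets.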